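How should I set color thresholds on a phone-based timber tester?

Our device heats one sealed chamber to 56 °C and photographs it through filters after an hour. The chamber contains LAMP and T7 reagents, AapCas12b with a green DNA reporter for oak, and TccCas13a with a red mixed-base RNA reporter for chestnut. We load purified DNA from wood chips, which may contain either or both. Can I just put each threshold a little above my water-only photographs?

First photograph a complete reaction containing lots of oak DNA and no chestnut. Oak activates AapCas12b, which can cut your red RNA reporter as well as the green one. Water never activates it, so your thresholds could label pure oak as a mixture. Better filters cannot fix actual reporter cleavage.

Some setups run this pair without interference, so check yours. If red stays at baseline, keep your chemistry.

If red appears, repeat without Cas13a, and also without the green reporter to exclude optical bleed-through. Red signal that persists and needs activated Cas12b calls for a different reporter. Swapping in BrCas12b won't help, since it cuts RNA too.

Use poly(T) for oak, and give chestnut to HheCas13a with poly(U), which AapCas12b spares. HheCas13a doesn't always give usable one-pot signal, so screen primers and guides and make sure your camera sees it before committing. TccCas13a can then serve only as an internal control, provided oak itself counts as a valid sample.

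Finally, image water, each wood alone and both together in your own buffer. Set thresholds once abundant oak leaves red at baseline, and validate traces of chestnut in excess oak separately.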